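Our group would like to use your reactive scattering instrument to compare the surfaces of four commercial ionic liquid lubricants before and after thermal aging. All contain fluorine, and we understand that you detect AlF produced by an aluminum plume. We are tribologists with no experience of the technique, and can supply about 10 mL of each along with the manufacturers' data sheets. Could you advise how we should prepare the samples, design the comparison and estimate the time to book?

I'd compare each aged lubricant directly with fresh material from the same bottle, and provisionally book five days. Please send the data sheets first so we can check the anions, vacuum compatibility, viscosity and filling volume. Volatile additives or a base oil could rule a product out, and 10 mL is tight once divided, so let us confirm the volume before you split anything.

If the holder allows, keep 4 mL fresh and age two separate 3 mL portions. Otherwise, split it in half or obtain more, ideally enough for three independently aged portions. Use conditions that represent service, or start with 150 °C in air for 72 hours if the data sheets permit. Keep vessels, liquid depth and any steel coupons identical, and use fume extraction, since tetrafluoroborates and hexafluorophosphates in particular can release HF when hot and damp. Weigh the samples before and after, and note any color change or sediment.

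Send them unfiltered in clean, tightly sealed vials, using polypropylene if HF is possible. Avoid silicone and fluorinated greases, because traces can dominate a surface. We would degas all samples identically, typically overnight under vacuum near 40 °C, so the results will describe what remains after water and volatile products have gone.

We would run each fresh and aged set on the same day at one temperature and ablation energy, taking at least three measurements per sample and bracketing them with a reference liquid. Allow one day for setup and a trial pair, three for comparisons and one for repeats, since cleaning and pumping take much of the time. Triflates give roughly a tenth of the signal of bistriflimides or tetrafluoroborates, so they need high ablation energy and at least ten times the averaging. We would try any triflate or unfamiliar anion before fixing the booking.

The main result will be an aged-to-fresh AlF ratio, reflecting the amount and reactivity of fluorine at and below the liquid's free surface, which may differ from its interface with steel. Because anions respond differently, signal size won't rank products by surface fluorine. Treat changes below about 10% cautiously unless replicates support them. Save a little of each sample for viscosity and infrared measurements, which help separate coating effects from chemical change. If your main interest is tribofilm formation, add XPS of the wear scars.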